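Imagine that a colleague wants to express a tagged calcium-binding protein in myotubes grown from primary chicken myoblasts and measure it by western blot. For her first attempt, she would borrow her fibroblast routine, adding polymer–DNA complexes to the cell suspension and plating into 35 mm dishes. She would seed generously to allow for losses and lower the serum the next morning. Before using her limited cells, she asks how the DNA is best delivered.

I would change the order and let the cells attach first. In the mouse myoblast line C2C12, polymer transfection in suspension can leave rounded cells and only a few small, weakly expressing myotubes, and heavier seeding does not rescue it. The evidence on differentiation is visual, and the mechanism is unknown. Her chicken cells and reagent may behave differently, but plating first costs almost nothing, whereas a failure would waste a week and scarce cells.

She should grow a healthy, nearly confluent layer and transfect before fusion begins. For each dish, she can prepare 200 µL of complexes at her reagent's recommended ratio, replace the medium with a separate 200 µL of serum-free medium, and add the complexes. She should resist dropping the extra liquid to concentrate the DNA, since half the volume can reduce expression. After a short exposure, with 20 minutes as a starting point, she can add growth medium, allow a few hours' recovery and differentiate as usual.

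My recommendation is to transfect attached cells under about 400 µL, with an untransfected dish alongside to check that fusion holds up.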